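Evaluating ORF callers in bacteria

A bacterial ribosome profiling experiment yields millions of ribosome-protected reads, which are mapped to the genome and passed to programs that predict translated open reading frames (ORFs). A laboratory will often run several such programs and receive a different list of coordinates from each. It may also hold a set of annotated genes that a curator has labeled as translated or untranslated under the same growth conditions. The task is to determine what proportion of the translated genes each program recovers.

These lists arise as each program searches the read pattern for signs of translation. Programs developed on eukaryotes often rely on three-nucleotide periodicity, which tends to be weak in bacterial libraries. Perhaps partly for this reason, Ribo-TISH and PRICE often report short fragments nested inside bacterial genes.

An in-frame fragment ends at its gene's stop codon, however short it is. Both stop matching and any-overlap matching therefore credit it as a recovered gene, and loose matching can inflate sensitivity roughly tenfold. The definition of a match is the most consequential choice in the procedure.

1. Prepare stranded BED files of coding-region coordinates for the translated genes and for each program's predictions.

2. Count genes for which a single prediction covers at least 70% of the gene, while the gene covers at least 70% of that prediction:

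   `bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

   The option `-f 0.7` excludes fragments, `-r` excludes overlong calls, `-s` requires the same strand, and `-u` counts each gene once. Sensitivity is this count divided by the number of translated genes.

3. Repeat with `-f 0.01` and `-f 0.9`. Report all three values, with 70% as the primary result.

4. Examine the trend. Steady values suggest approximately correct lengths. After a steep decline, inspect genes that pass only at 1% in a genome browser for nested fragments or overlapping neighbors.

5. Where frame matters, demand a shared stop as well as the overlap.

6. Score untranslated genes identically, taking the unmatched fraction as specificity. Predictions outside labeled genes remain unscored because their status is unknown.

The 70% cutoff is a convention that tolerates moderate disagreement over starts. Evidence on the size of the inflation is limited, so measure it in each dataset. Expect little effect for callers that already predict whole ORFs. Confirming exact starts or real internal ORFs requires further evidence, such as initiation-site profiling.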